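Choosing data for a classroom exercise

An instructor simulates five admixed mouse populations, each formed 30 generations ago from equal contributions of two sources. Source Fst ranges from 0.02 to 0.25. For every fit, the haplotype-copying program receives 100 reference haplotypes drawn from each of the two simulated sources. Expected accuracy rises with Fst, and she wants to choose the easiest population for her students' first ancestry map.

She should choose the population with the highest source Fst. Greater divergence supplies more distinguishing variants per segment, making its origin easier to recognise.

That reasoning can fail when sources are unobserved and must be recognised through present-day relatives. If every donor panel is about equally related to both sources, even very different sources become hard to separate. In such work, one measures panel contrast, called Rst, before trusting divergence as a guide.

Here, however, the references come directly from the sources, in equal numbers. Divergence between the sources is therefore also divergence between the panels that the program sees. Admixture age and proportions are fixed too, so neither shorter tracts nor a scarce ancestry confuses the comparison. The upward trend means what it appears to mean, and no extra panel diagnostic is needed.

She can order the exercises from highest to lowest Fst. To prepare the answer key, she scores each map as usual, by squaring the correlation between inferred ancestry dosage and the true dosage recorded by the simulator.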